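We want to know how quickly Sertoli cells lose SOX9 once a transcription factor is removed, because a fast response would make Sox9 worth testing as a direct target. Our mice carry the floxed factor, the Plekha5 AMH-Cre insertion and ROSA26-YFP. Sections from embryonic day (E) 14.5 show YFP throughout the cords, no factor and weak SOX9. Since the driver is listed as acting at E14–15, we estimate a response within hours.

Excision precedes protein loss, which precedes the response. An E14.5 section, like a published deletion date, shows only that these happened by then. This driver can label essentially all Sertoli cells by E12.5, with protein disappearing about a day later, so your "hours" could be a day or more.

Stain daily from E11.5 through E14.5, bracketing labeling, factor loss and SOX9 decline separately. If factor loss falls between stages a and b, and decline between c and d, the delay lies between c − b and d − a. Other labs' results are mixed, so check your colony's timing, including whether E11.5 is negative.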